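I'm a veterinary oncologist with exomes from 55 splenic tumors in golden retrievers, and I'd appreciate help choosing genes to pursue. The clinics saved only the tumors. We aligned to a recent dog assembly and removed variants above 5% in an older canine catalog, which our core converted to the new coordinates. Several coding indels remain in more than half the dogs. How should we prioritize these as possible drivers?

Start by replacing the catalog, because those indels may simply be common in the breed. An older resource can lack frequent alleles entirely, perhaps through coordinate conversion, coverage or indel calling. However many dogs it includes, your threshold cannot act on a missing record.

Normalize your variants and annotate them against the latest canine genome and exome resources available, preferably called on your assembly. Include golden retriever frequencies, and record absence separately from zero. Remove a variant whenever any source exceeds 5%.

Measure the update on the same calls as 100 × (new removed − old removed) / old removed. Human exome pipelines can shift by tens of percent, but that is only a loose guide for dogs.

Examine quality flags and allele numbers behind the new exclusions, as some could be real mutations. If healthy retriever exomes exist, run them through the same workflow for comparison.

Check the remaining indels in an independent breed panel. Treat any with 40–60% variant reads in over half its carriers as possibly inherited. Confirmation will require paired tumor and normal samples.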